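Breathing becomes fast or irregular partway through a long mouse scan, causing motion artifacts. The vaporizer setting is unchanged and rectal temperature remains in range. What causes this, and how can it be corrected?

Most often the depth of anesthesia has drifted, because a fixed vaporizer setting guarantees neither constant delivery nor a constant requirement. Look at the respiratory trace first. Under isoflurane, aim for about 80 to 120 regular breaths per minute.

1. Fast breathing with twitches suggests the mouse is too light. Check the vaporizer fill, gas supply, tubing and nose cone position, and make sure scavenging isn't pulling the anesthetic away. Then raise isoflurane by about 0.25 percentage points and wait two or three minutes. If you use medetomidine, check the infusion line, since a bolus alone wears off.
2. Slow, irregular, jerky breaths mean it is too deep, which is common late in long sessions. Gasps cause large artifacts and are easily mistaken for waking. Reduce the dose in similar steps. Many mice need only 1 to 1.5% after the first hour.
3. Labored breathing or falling oxygen saturation suggests secretions or obstruction. Take the mouse out, clear the mouth, straighten the neck and loosen any tape across the chest.
4. Steadily faster, deeper breathing without movement suggests carbon dioxide rebreathing. Clear the exhaust and confirm fresh gas flow of about 0.5 to 1 L/min, with at least 30% oxygen.

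To separate these quickly, pause the scan and pinch a toe. Withdrawal means it is too light, while no response with slow gasps means too deep. While you are there, check that the rectal probe hasn't slipped, since a falsely low reading can make a feedback heater overheat the animal. If gasping persists or saturation stays below 90%, stop, give oxygen and recover the mouse.

If fast breathing remains unexplained or follows increases in floor heating, measure skin contact temperature over the heating pipes. A floor replacing the whole body's heat loss through a small patch can become noxiously hot at normal rectal temperature, which might stimulate breathing. Above about 39 °C, cover the mouse or warm the surrounding air so the floor can run cooler.

For the next session, give about 10 mL/kg of warm saline subcutaneously beforehand, log breathing every five minutes and adjust as soon as it trends. Respiratory gating helps with residual motion once the animal is stable, and acquiring several short repeats lets you discard a bad one without losing the whole scan.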